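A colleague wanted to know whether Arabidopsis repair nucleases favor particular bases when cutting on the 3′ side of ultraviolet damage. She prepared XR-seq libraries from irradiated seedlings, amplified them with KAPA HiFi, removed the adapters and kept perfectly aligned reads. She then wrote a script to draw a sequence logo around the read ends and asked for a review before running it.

Most people would trust perfect alignments, as she did, but truncated reads align perfectly too. KAPA HiFi can amplify unligated fragments by priming on adapter-like insert bases. Trimming removes these, shifting ends toward the lesion and planting a false downstream motif.

She should first measure, by read length and respecting strand, how often the next three genomic bases match the adapter's first three. Chance is the product of their background frequencies. If matches exceed it, especially in short reads, she should exclude matching reads of all lengths, and matching background sites, before drawing the logo.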